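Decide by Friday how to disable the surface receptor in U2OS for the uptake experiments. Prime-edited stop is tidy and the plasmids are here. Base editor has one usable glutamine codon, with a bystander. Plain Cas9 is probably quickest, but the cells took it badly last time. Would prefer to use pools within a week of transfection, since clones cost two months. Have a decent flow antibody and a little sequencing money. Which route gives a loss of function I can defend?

I'd use the prime-edited stop, then sort receptor-negative cells. Sorting and sequencing make the pool defensible, because editing alone will probably leave many cells with a working allele.

- Choose an early stop shared by all isoforms, upstream of the transmembrane segment. Run a non-targeting control through the same handling, plus your pegRNA with H840A nickase lacking reverse transcriptase. A targeted nickase can lower reporter protein without editing, and might do so at your gene this early.
- Enrich transfected cells at 48 hours, and stain around day five to seven, detaching with EDTA to protect the epitope.
- Sort the negatives and let them recover for a few days, which may stretch your week to ten days or so. If a week is firm, measure uptake and receptor staining together by flow, provided antibody and ligand don't compete.
- Spend the sequencing money on amplicons from the sorted pool and non-targeting control. Quote editing from the reads, and report receptor loss separately.
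- Show that uptake returns with receptor cDNA, or that a second stop gives the same result.

If you can pilot before Friday, do, though the protein may not have cleared yet. Should prime editing give only a few percent negatives, switch to the base editor. Its bystander hardly matters if the same allele carries the stop, so just check that the stop survives it. Cas9 is my last resort, delivered as RNP, which is usually gentler than plasmid.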